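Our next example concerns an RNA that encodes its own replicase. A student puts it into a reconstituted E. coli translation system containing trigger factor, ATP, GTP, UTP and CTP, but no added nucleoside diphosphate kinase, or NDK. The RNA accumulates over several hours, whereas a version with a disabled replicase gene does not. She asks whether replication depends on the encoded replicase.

You may remember that trigger factor can carry stubborn host NDK activity. That matters when CTP must come from CDP through newly translated NDK, because the contaminant substitutes for the gene. We then omit the chaperone and stringently clean the other proteins and ribosomes, sacrificing some yield.

Look at her nucleotides, though. She supplies CTP, and stray NDK cannot replace a replicase. She should keep her mixture, repeat the paired reactions with equal RNA inputs, and read a reproducible difference in the ordinary way, as evidence that copying requires the encoded replicase.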